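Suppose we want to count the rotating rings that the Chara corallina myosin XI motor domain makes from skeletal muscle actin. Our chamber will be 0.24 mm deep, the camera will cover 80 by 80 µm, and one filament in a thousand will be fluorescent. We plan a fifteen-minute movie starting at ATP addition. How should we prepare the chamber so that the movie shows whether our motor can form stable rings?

A movie contains only the rings that form before it ends, so we start from the waiting time.

1. That time depends on actin density. It is about ten minutes at 15 filaments/µm², twenty at around 45, and thirty at around 75. Rings also become rarer over this range, and streams dominate at the top. The likely explanation is that dense actin stabilises streams aligned by perfusion, although crowding alone could do it. The argument needs only the timing.

2. Of these densities, only the lowest gives stable rings within fifteen minutes. Loading extra actin to encourage encounters could therefore produce a false negative. We choose 15 filaments/µm², although the exact optimum may be lower.

3. The camera sees only labelled filaments. Here we assume that labelled and unlabelled filaments bind equally well. For total density D, area A and labelled fraction f, the expected visible count is then N = D × A × f, so D = N/(A × f).

4. Our area is 6,400 µm² and f is 0.001, so the target count is 15 × 6,400 × 0.001 = 96. A count near 290 would mean triple the density, with rings expected only after the movie ends.

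5. The motor must also curve the filaments. With dilute actin, we raise myosin loading until curvature levels off, at roughly 0.54 µM for this depth, depending on the preparation.

6. A loading of 2.4 µM actin gives approximately the target density. We bind it without ATP, wash with ATP-free buffer, check N and add ATP. We omit methylcellulose, which can destabilise rings, and limit illumination to avoid bleaching.

7. Some early rings dissolve, so we count those that stay in place and rotate the way single filaments curve.

We therefore load 2.4 µM actin, aim for about a hundred visible filaments per field, score after ten minutes, and reduce the loading if streams persist.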